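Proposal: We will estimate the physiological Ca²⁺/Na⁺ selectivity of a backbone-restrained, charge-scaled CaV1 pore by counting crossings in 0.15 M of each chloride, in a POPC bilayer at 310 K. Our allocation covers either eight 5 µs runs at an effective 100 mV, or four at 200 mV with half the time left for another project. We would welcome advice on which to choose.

Review: The cheaper option gains its events by pushing harder, although the quantity sought is a contest between two processes. Extra force need not speed both equally. If one is rare only because something obstructs it, a strong push may remove the handicap that was being measured.

Here sodium is the obstructed party, since it has to get around two calcium ions sitting in the filter. Higher voltage probably loosens that block or eases the detour, though the mechanism is unsettled. The second option would therefore make a selective pore look indiscriminate, and with convincingly small error bars.

Choose the eight runs. In this model, a preference of roughly 35:1 at 100 mV falls to about 1:1 at 200 mV, so physiological selectivity must be measured at about 100 mV or less. Set the field so that its product with box height and charge-scaling factor gives that voltage. Expect about 160 calcium crossings but only a handful for sodium, and report the counting interval. Compare the ratio only with others obtained at the same effective voltage.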